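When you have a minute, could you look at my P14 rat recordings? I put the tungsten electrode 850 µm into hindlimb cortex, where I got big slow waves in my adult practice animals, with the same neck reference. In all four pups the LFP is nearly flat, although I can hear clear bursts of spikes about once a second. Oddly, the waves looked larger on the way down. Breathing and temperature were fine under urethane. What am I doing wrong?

My best bet is that your tip is sitting where the slow wave reverses polarity, so the LFP is almost flat while cells fire normally. In adult hindlimb cortex under urethane that happens near 400 µm, but at P14 it is around 750 to 900 µm. The layers are already about adult thickness, but the middle-layer synaptic currents that later move the reversal upward are still weak. Your rhythmic bursts and larger waves on the way down both fit.

In the next pup, record a minute every 100 µm from the surface to about 1,600 µm, and average the LFP around burst onsets. If the wave shrinks and then returns inverted, you have your answer. Record wherever it is largest, probably in layer VI near 1,500 µm, where bursts should coincide with negative deflections, or near 200 µm for positive ones. Expect a broad flat zone and much smaller waves than in adults.

If the waves fade and never return, withdraw to where they were large. Recovery there means depth is still the issue. If they stay small, suspect a change over time, such as a drying reference or shifting anaesthetic depth. Moisten the neck contact or try a chlorided silver wire over the cerebellum, and keep the cortex covered with saline. Also confirm that the high-pass filter stays near 0.1 Hz when you switch to listening for spikes.

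If no single depth works well, record between a superficial and a deep electrode, since subtracting opposite polarities enlarges the wave. Your four existing recordings may still give good UP state timing from the spikes, provided you saved that band.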